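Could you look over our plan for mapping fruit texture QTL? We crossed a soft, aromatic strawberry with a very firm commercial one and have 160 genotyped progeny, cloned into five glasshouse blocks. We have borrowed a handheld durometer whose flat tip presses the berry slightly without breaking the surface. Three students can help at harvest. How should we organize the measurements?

The usual plan is to map average durometer readings, but an objective number can still carry little genetic signal. Pressing an intact berry may combine skin, flesh, size and turgor, and some loci push skin and flesh in opposite directions. Trained hands can reveal loci that compression misses.

1. Train the students together on two nine-point scales. A thumb rub rates skin from very fragile to very strong, and a light squeeze rates flesh from very soft to very firm.
2. Pick three ripe primary or secondary berries per plot. Use the durometer before handling softens them, then score them that day, noting student and date.
3. Fit each trait as genotype + date + assessor + error, with date and assessor random. Map the adjusted skin and flesh means separately.
4. Compare all three traits for heritability and for genomic prediction accuracy across about 100 random 80:20 splits.

That last step matters because support for this approach is limited, and your device may do better. Keep both scores primary unless it matches them on both measures.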